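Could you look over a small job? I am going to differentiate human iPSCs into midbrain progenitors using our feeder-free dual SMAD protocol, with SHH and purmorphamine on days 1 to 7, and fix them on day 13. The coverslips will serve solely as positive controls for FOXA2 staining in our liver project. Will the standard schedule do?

Yes, it will. Withdrawal timing becomes a concern when you need EN1-positive midbrain progenitors, because in at least one human line a short purmorphamine exposure leaves EN1 low despite abundant FOXA2. Your coverslips only have to supply FOXA2-positive nuclei, and longer exposure does not increase that already high fraction. Check one coverslip with a trusted FOXA2 antibody, include a secondary-only control, and match the fixation to your liver samples. Withdraw both agonists on day 7 and fix on day 13 as planned.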